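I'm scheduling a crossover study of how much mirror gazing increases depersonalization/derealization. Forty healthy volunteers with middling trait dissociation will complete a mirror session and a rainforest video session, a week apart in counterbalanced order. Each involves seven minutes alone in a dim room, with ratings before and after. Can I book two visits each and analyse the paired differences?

Carryover is the obvious fear, but a week is ample for such brief states to fade. Look instead at your reference visit, which is an intervention too. Any response it shares with the treatment disappears on subtraction, however good the pairing. Microbiologists understate bacterial capture of virus-like particles in this way, when their blank particles also stick, probably through surface sugars.

Your rainforest is that blank, so the paired differences will make the mirror look weaker than it is.

Passive, solitary nature viewing in dim light itself raises depersonalization/derealization in average dissociators like yours. Book two visits, but devote the control visit to seven minutes of reading a neutral factual article in the same room and light. Video would need a third visit. Reading looks better on modest evidence, so check its own before-and-after change, and separate out absorption, which it can still increase.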